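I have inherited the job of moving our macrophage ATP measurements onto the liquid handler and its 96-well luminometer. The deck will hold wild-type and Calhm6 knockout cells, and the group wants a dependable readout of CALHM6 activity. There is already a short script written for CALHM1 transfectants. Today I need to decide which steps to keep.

I must delete the brief calcium-removal step. It triggers CALHM1, but well-expressed CALHM6 releases nothing detectable, probably because it awaits recruitment from inside the cell. For 50,000 cells per well, I will dispense normal calcium-containing medium with 50 µg/ml poly(I:C), 100 ng/ml LPS and 1 mM ARL 67156 to curb ATP degradation. The robot must then wait three hours at 37°C, without aspirating, before sampling. I will compare each genotype's gain over inhibitor-only wells. This scaled format is unvalidated, so one pilot plate comes first.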